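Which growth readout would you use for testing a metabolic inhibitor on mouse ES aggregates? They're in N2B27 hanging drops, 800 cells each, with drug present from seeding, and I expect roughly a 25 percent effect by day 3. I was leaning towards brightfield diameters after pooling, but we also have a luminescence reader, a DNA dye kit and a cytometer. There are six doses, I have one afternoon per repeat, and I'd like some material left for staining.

I'd use the DNA dye kit. A 25% drop in volume is only about 9% in diameter, and N2B27 drops often form several aggregates, making pooled sizes misleading. ATP luminescence is risky because your inhibitor may change ATP per cell.

For each dose and vehicle, collect three pools of eight whole drops, plus ten drops to fix for staining. Spin down, wash, freeze-thaw and lyse completely, then read against a standard curve. Report DNA per drop seeded across three independent repeats. Frozen pellets can all be read together, saving afternoon time.

If you can switch to low attachment U-bottom plates, imaging one aggregate per well becomes a good, nondestructive alternative. Use the cytometer with counting beads and a viability dye at key doses to help separate death from slower growth.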